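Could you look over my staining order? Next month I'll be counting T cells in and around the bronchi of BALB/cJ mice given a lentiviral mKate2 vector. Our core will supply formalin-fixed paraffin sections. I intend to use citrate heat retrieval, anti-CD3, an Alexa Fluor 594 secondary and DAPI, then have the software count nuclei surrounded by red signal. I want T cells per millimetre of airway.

Order an Alexa Fluor 647 secondary as your first choice, and keep Texas Red for mKate2. The reporter's fluorescence survives formalin and paraffin in mouse lung and comes through the same filters as Alexa Fluor 594. Your software could count transduced epithelial cells as T cells, and a stricter cutoff won't separate them if they are comparably bright. Don't count on citrate heating to remove the signal.

1. Ask the core for spare sections from reporter mice and from similarly treated mice without the reporter.
2. Put both through your complete protocol, heating included, with buffer replacing the antibodies.
3. Capture the 647 channel with the exposure, display settings and cutoff you intend for counting.
4. Look for both to stay below the cutoff. Detections in the reporter lung alone mean bleed-through, and detections in both mean you have autofluorescence to address.
5. Lock the cutoff against those slides and apply it to every stained section.

Use the CD3 counts from that channel, divided by airway length, as your result.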